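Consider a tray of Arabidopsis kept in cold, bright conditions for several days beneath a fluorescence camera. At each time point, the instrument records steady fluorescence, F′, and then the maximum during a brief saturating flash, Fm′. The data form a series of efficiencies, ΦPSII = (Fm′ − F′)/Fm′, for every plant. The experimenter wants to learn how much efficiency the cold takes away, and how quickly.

Every reading follows earlier flashes, so observed loss = environmental loss + measurement-induced loss. Counting photons suggests that the last term is negligible. However, each flash floods the electron carriers while cold slows carbon fixation and repair, so damage could accumulate substantially. Halving the interval doubles these events and halves the recovery time. This risk should therefore set the interval. Start at 60 minutes, and keep daytime dark periods near two minutes, since longer ones can also cause stress. Both mechanism and threshold are uncertain, so lengthen the interval if Fv/Fm falls below that of companions measured only before dawn.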